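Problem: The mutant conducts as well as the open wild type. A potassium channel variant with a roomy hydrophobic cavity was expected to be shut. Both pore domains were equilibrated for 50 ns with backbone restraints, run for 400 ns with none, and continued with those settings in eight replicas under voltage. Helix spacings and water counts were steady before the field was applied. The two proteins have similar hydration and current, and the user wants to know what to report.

The restraints ended 400 ns before the voltage came on. False conduction is a concern when the backbone stays pinned during measurement, because the inner helices cannot then move together and let the cavity dry. These helices were free, settled and still enclosed a wet pore, so the ordinary reading stands. Convert each replica's N net crossings in time t to current with I = Ne/t, where e is the elementary charge. Give the mean and spread, and report that the relaxed mutant conducts on the simulated timescale.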